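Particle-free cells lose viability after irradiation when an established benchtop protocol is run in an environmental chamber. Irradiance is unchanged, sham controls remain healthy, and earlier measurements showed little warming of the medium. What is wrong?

Most likely the old power is too high because the cells now start warmer. Assuming the chamber is at 37 °C, they have lost about 15 °C of margin before damage begins at 41 to 45 °C, and the power they tolerate can fall severalfold. Shams would stay healthy, and the earlier measurements could still be correct, since the cell layer may run hotter than the bulk medium. Heating is especially plausible near 980 nm, where water absorbs appreciably.

The size of the drop depends on your setup, so retitrate each cell line in the chamber without particles. Start near a tenth of the old power and work up in small steps. At 24 hours, compare viability and cell counts with shams, and choose a power below the first decline.

Also log the absolute temperature through a full exposure inside the chamber, using an equilibrated dummy well with the same plate, lid and volume. Put a fine thermocouple at the well bottom, just outside the beam so it doesn't absorb light itself, and check the centre immediately after switching off.

- If the peak reaches about 42 °C or more, heat is the likely cause. Lower the irradiance or add cooling pauses until particle-free wells stay below about 40 °C and survive as well as shams.
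- If the bottom gets hot or cells die in a patch under the beam, look at what is beneath the plate. A dark shelf can absorb transmitted light and a metal one can reflect it back. Raise the plate and put a beam dump well below it.
- If temperatures stay low, still set the power by viability, as the probe may miss local heating. Inspect the lid and medium volume too. Condensation can distort the beam, while evaporation from uncovered wells concentrates the medium. Use a dry, prewarmed lid, humidify the chamber and confirm the spot size at the cells.

The quickest biological test is to irradiate plates in the chamber starting at room temperature and at 37 °C, each with its own sham, and compare viability the next day. Rescue by the cooler start supports overheating. If both are damaged without getting hot, and you use visible light, try medium without phenol red, HEPES or riboflavin during exposure to reduce phototoxicity.

If you must keep the original light dose, set the chamber to the old bench temperature. Otherwise, retitrate with particles present, within the new safe range, since they will probably need less light from 37 °C.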